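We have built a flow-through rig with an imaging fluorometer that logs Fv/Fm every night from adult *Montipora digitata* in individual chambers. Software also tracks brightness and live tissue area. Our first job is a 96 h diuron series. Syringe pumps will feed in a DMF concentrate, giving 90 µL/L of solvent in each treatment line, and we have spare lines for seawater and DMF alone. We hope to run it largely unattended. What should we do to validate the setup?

The usual validation is to show that the DMF and seawater traces overlap, but your instruments can miss the stress this solvent causes. Below 90 µL/L, these corals may already eject mesenterial filaments, their digestive threads. Fluorescence, brightness and tissue area can remain normal at over ten times that level, however often you log them.

Feed the rig from a solvent-free reservoir if volumes allow. Mix excess diuron with seawater in glass for at least 48 h at chamber temperature. Rest it for an hour or more, take the particle-free central 80%, and meter that into the lines. Measure diuron at the inlets and outlets.

Otherwise, strengthen the concentrates so that every dosed line receives the same DMF level, about 6 µL/L or less. Keep both control lines, and have someone score filament ejection and deep polyp retraction with a stereomicroscope. If DMF alone raises either, reduce it and consider the run potentially confounded.

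The onset is uncertain and known from only one clone, so make this inspection part of commissioning your rig.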